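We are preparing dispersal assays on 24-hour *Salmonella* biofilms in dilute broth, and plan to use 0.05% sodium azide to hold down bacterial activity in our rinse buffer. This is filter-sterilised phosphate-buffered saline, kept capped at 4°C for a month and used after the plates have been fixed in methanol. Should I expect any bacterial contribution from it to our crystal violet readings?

You are trusting a small dose of inhibitor to give a zero, which can fail when plenty of the target is present and its remaining activity can drive the readout. Living, established *Salmonella* biofilms are such a case. Preservative azide may leave them responsive, so dispersal could falsely look independent of metabolism. Arresting them takes about 6% for 2 hours, found by following luminescence across 0.5–10%, with intact biomass and restored dispersal after washout as controls.

Your azide, however, never meets a living biofilm. It only has to discourage stray contaminants in cold, sterile saline, which is the ordinary job of a preservative, and dispersal is over by the time you fix the plates. Expect clear buffer and no bacterial contribution. Make it at 0.05% and use it as planned.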